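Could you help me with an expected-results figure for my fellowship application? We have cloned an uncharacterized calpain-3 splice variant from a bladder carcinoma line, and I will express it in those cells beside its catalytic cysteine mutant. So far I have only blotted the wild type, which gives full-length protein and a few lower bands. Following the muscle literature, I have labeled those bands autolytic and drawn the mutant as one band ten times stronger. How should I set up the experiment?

Redraw the figure first, with two possible outcomes. Keep an intact, accumulating mutant as one, without the tenfold figure. In the other, show comparable full-length bands and matching fragments. Your mutation stops only the protein's own cutting, so carcinoma proteases may still cleave it, and your variant may autolyze much more slowly than muscle calpain-3. The variant hMp84 follows the second pattern in melanoma cells, though on limited evidence. Call your bands "fragments" for now.

Then transfect empty vector, wild type and mutant together. Harvest at matched times over three days, keeping floating and attached cells apart, since harmed cells may carry the protein off the dish. Put parallel samples straight into denaturing buffer to exclude cleavage during extraction.

Quantify each lane as fragment signal / (fragment signal + full-length signal). Loss of fragments in the mutant shows dependence on your construct's activity, no change implicates other enzymes, and an intermediate value suggests both.

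Include a substrate cleavage assay in the proposal, because an active and an inactive protein can give nearly identical lanes.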